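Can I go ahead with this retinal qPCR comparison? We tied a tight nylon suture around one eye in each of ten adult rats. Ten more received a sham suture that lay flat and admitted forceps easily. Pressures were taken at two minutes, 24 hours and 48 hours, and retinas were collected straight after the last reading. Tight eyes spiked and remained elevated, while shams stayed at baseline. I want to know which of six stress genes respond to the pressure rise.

Rejecting these shams because they lay flat would throw away a valid control group. That fit causes trouble when it stays on a rat's eye for weeks. The loop appears to tighten, and pressure can climb into the hypertensive range by about three to five weeks despite a normal start. Long experiments therefore need very loose shams with visible gaps, along with weekly tonometry.

Your retinas were collected at 48 hours, well before that delayed rise would be expected, and you measured normal sham pressures right up to collection. Go ahead with the ordinary comparison.

For each rat, subtract the mean Ct of your reference genes from the target Ct, having checked that the references are stable between groups. Compare these ΔCt values between tight and sham animals, for example with Welch's t test, and adjust for testing six genes. If amplification efficiencies are close to 100%, report fold changes as 2^(−ΔΔCt), with confidence intervals. Show the pressures alongside them, and describe the result as an early response to acute elevation.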